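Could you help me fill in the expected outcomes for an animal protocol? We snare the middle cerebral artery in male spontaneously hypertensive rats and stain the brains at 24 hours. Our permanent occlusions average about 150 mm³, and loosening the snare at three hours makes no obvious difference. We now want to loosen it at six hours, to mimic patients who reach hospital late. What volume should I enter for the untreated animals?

Most people would enter 150 mm³, since the curve seems to have flattened. I would provisionally enter 1.5 × 150, or about 225 mm³. The flat stretch tells you when restoring blood stops saving tissue. Restoring it hours later can enlarge the infarct beyond what a closed artery produces. The evidence is thin and varies between labs, so begin with a small six-hour group and concurrent permanent occlusions, watching each released artery refill. Revise your estimate from those brains, and judge any later treatment against vehicle rats also released at six hours.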